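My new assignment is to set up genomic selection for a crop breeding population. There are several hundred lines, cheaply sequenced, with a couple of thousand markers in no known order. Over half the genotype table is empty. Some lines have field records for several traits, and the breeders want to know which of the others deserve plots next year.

These tables arise because sparse reads land on different sites in each line. Little remains to reconstruct any one call, so I expect masked-call R² to be dismal. I mustn't retreat to means on that account. They drag every line toward the average, and this much missingness is where random forests tend to gain most, perhaps by preserving traces of relatedness.

I'll fill the table both ways, without phenotypes, and cross-validate one prediction model on matching, repeated folds. For each trait, the correlation with held-out field records will pick my imputer.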